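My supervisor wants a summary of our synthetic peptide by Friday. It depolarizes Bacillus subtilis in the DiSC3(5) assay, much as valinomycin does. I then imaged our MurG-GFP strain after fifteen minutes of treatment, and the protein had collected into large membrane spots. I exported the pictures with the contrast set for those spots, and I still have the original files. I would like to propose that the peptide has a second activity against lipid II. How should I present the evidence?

A quick write-up would claim a second target for something depolarization alone can explain. Valinomycin also produces large MurG spots, by clustering fluid membrane domains.

Reopen the originals, because your contrast setting may hide the informative signal. Score faint membrane foci and cytosolic fluorescence beside matched reference treatments. Surviving small foci fit valinomycin, their loss fits vancomycin, and release into the cytosol fits nisin. These comparisons are only suggestive. Before proposing wall inhibition, overlay GFP-MreB images taken 30 seconds apart and check whether unclustered, membrane-bound MreB has stopped moving.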